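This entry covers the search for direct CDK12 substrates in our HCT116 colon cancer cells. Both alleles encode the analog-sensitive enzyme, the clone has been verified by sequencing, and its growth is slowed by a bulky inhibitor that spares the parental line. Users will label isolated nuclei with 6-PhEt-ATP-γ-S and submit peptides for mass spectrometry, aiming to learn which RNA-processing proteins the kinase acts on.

The customary procedure labels the knock-in as it stands, but an inhibitor-responsive clone can label so faintly that even polymerase II is missed.

1. Express additional tagged CDK12-AS in the clone before harvest. This is the decisive step and can multiply site recovery severalfold. Omit it only if native labeling is strong and specific and recovers known substrates.
2. Check expression by immunoblot and cyclin K binding by immunoprecipitation, because unpartnered kinase adds little activity.
3. Label at least two replicates of about 1 mg of nuclear protein. Define background with parental nuclei plus analog and overexpressing nuclei plus ordinary ATP.
4. Blot p-nitrobenzyl mesylate-treated aliquots for thiophosphate ester, including the unsupplemented clone. The benefit is not established across cell lines, so look for a clear increase.
5. Retain sites found in all replicates and neither control. Seek polymerase II in its noncanonical repeats, since trypsin cannot cut the consensus ones.
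6. Compare hits with CDK12 and CDK12/13 inhibition at native levels, and test key ones with purified enzyme, because overexpression can create artificial targets.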